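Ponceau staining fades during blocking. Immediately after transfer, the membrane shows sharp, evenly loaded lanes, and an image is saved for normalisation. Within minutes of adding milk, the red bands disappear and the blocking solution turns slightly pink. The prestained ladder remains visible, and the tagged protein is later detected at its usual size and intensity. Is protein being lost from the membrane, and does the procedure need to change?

No, you aren't losing any meaningful amount of protein, and the procedure doesn't need to change. Ponceau S is a reversible stain that binds positively charged groups on proteins under acidic conditions. In near-neutral blocking solution it lets go, and the milk proteins take up the dye, which explains the pink colour.

Your transferred proteins stay bound to the membrane, as the normal signal from your tagged protein shows. The ladder remains visible because its dyes are covalently attached.

You are already imaging at the right point. For consistent normalisation, these habits help:

1. Keep staining and rinsing times the same between blots, typically five minutes in stain followed by brief water rinses, since even water gradually removes the dye.
2. Image the membrane while it is evenly damp and save an unsaturated, uncompressed file. Quantify whole lanes with background subtraction.
3. Mark lanes in pencil or cut the membrane into strips while the bands are still visible.

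If you prefer to keep the dye out of the milk, wash in TBST for five minutes before blocking, though this is optional. Keep taking the image beforehand, because restaining after milk also stains the blocking protein and gives too much background for reliable quantification.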